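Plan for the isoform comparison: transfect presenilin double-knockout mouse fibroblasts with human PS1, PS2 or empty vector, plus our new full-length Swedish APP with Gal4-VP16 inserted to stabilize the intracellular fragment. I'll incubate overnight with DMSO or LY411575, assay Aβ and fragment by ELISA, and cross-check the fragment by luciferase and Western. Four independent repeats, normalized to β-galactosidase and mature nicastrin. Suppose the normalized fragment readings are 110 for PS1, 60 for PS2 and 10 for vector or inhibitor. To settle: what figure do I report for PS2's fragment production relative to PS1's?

I first need to know what the reading of 10 represents. It appears both without presenilin and with the enzyme inhibited, so I can treat it as signal that does not depend on γ-secretase. Dividing 60 by 110 would give 55%, but would credit both isoforms with that background.

Could the ELISA be seeing uncleaved material? Full-length APP and its membrane-bound C-terminal fragments contain the same sequence as the released fragment, so this is a fair concern. However, those membrane-bound fragments accumulate most in the vector and inhibitor wells, and these read only 10. Cross-reaction therefore cannot account for much of 60 or 110. Even if the true background in active cells fell all the way to zero, my answer would move only from 50% to 55%.

I also wonder about the Gal4-VP16 insertion, since it changes the fragment's lifetime and could affect cleavage. Both isoforms receive the same substrate and release essentially the same stabilized product into the same cell type, so the lifetime should largely cancel. It would take markedly different degradation between the two transfections to alter the ratio, and I have no reason to expect that. The Western gives me a direct check on the product's size and amount.

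Finally, vector cells have almost no mature nicastrin, so dividing by their own band would make an unstable blank. The inhibitor wells do contain mature complexes and give the same 10 for both isoforms, so the subtraction is supported without relying on the vector value.

I would report (60 − 10)/(110 − 10) = 0.50, meaning that PS2 produces about 50% as much fragment as PS1 per mature complex, for this tagged substrate in these cells. I would calculate that ratio within each of the four repeats and give the mean with its confidence interval.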